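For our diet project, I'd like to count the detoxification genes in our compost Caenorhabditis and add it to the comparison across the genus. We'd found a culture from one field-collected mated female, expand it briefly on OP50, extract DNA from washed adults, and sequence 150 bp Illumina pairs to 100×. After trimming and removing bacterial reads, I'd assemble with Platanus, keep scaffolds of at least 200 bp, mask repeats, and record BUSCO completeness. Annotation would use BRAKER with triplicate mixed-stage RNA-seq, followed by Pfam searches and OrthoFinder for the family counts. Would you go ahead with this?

Your founding female gives you a culture of a single species, but she also brings two haplotypes of her own and at least two more in stored sperm. Outcrossing Caenorhabditis can be extremely polymorphic, and a brief expansion will preserve most of that variation. Platanus is built to merge heterozygous sequence, yet the most divergent alleles in a pool are likely to assemble separately. BRAKER would annotate each, and OrthoFinder would count them as paralogs. Against inbred or selfing reference species, that could look just like a dietary expansion of P450s, UGTs or GSTs.

The 200 bp cutoff adds to the risk, because it retains allelic scraps and split genes along with useful sequence. BUSCO completeness could still look excellent, and even its duplication score may understate the problem, since conserved genes collapse more readily than fast-evolving families. RNA-seq won't settle it either, as both alleles can be expressed. I can't tell how large the inflation would be, but it could rival the differences you hope to find.

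The other ingredients worry me less. OP50 contributes DNA, but its known sequence makes it easy to remove. It may leave some detoxification genes uninduced, though BRAKER can predict genes without expression support. Repeat masking can hide tandem families, but the usual soft masking leaves them available for annotation.

I would go ahead only after inbreeding the line, with about ten generations of single-pair sibling mating, starting several lines in parallel because some will probably die out. Sequence a healthy survivor with your existing pipeline. Since heterozygous blocks can persist, compare each detoxification gene's read depth with that of single-copy autosomal genes, and count similar copies as one locus when their depths together add up to a single gene's worth.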